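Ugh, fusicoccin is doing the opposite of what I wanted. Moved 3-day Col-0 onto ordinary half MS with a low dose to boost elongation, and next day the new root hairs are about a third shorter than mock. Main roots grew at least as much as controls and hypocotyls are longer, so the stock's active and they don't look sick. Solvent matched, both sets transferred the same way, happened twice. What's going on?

My best bet is that fusicoccin is making the roots acidify the medium enough to shorten their own hairs. It locks the proton pump on, which helps diffusely growing root and hypocotyl cells. Hairs, though, depend on oscillating pH at the tip to alternate wall loosening with stiffening, so sustained acidification can make them stop early or burst. Half MS has little buffering to resist that, even with the usual 0.5 g/L MES.

The other possibility is that you're measuring younger hairs. If treated roots grow faster, hairs a fixed distance from the tip have had less time to elongate. Check your existing images first: if the gap disappears where hair length has plateaued, that's your answer. Look for swollen or burst tips too, which would favour a tip growth problem.

Next time, run mock, your current dose, and threefold and tenfold lower doses, each on your usual medium and with 10 mM MES (1.95 g/L anhydrous), all at pH 5.7 with KOH and ideally matched for potassium. Mark the root tips at transfer and measure finished hairs on new growth from 10 to 15 roots per treatment. If MES closes or even reverses the gap, that points to medium acidification. No rescue leaves membrane hyperpolarisation or disturbed calcium signalling as candidates, provided the pH around the roots held. An eight to ten hour time lapse will show whether hairs grow slowly or stop early.

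If you simply want longer hairs, try 10 to 100 nM IAA or low phosphate, accepting a shorter main root.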